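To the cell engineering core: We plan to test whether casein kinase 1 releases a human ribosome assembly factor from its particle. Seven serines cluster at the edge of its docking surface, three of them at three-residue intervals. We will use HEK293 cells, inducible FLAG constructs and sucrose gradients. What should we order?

Your proposed switch adjoins the surface that holds the protein in place. When a region has several roles, altering more of it can restore an activity. Beta-spectrin, for example, barely binds one partner after losing its first domain, but binds strongly after losing another helix, probably through unmasking.

For you, the restored activity would be release, and you might wrongly dismiss the kinase. In a yeast factor, mutating the whole cluster hides a subset mutant's defect, probably by weakening attachment until phosphorylation is unnecessary. That is only a suspicion for your protein, so check it in the first order. Request alanines at the three spaced serines, overlapping pairs of those, all seven, and a glutamate version of the trio. Run each against wild type, and pursue the strongest retention even if the seven-alanine protein behaves normally.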